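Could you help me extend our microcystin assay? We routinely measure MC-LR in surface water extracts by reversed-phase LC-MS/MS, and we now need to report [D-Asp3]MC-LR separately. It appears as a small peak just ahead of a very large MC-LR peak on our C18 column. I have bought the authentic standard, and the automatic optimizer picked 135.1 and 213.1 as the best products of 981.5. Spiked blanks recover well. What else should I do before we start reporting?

Change the transitions first. The optimizer chose bright ions, but those two also come from dmAdda variants, which are MC-LR isomers' worth of trouble at your exact precursor mass: each is MC-LR lacking one Adda backbone methyl. Some elute almost exactly with your analyte, so a mixed peak can have acceptable retention and ion ratio. Your spiked blanks cannot reveal this because they lack the interferents.

At equal response, the fractional overestimate is interferent divided by analyte. A trace relative to MC-LR can therefore add tens of percent to a minor congener. I would proceed as follows.

1. Make 981.5 → 539.3 your quantifier and 981.5 → 375.2 your qualifier, and add 599.4 for confirmation. The first fragment contains the residue that lacks the methyl in your analyte, while the second contains the intact Adda backbone methyls.
2. Acquire 553.3, 361.2 and 585.3 from the same precursor. Each lies 14 Da from one of your analyte's ions, and their joint appearance beneath its peak indicates dmAdda variants.
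3. Verify that [Dha7]MC-LR is separated, since it would contribute to 539.3. If you have no standard, expect it at about the retention time of MC-LR.
4. Determine quantitation limits using the new, weaker ions. Increase dwell times or concentrate the extracts if you need more signal.
5. Keep 135.1, and build separate curves for it, 539.3 and 375.2 with your standard. Apply all three to real extracts. The selective pair should agree, while a higher 135.1 result suggests additional isomers.
6. Report the qualified 539.3 concentration. Label anything measurable only on 135.1 as summed isomers.

The dmAdda assignments come from high-resolution fragmentation without authentic standards, and typical levels are uncertain. Validate the transitions and elution order on your own system, and let step 5 show how much your samples are affected.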